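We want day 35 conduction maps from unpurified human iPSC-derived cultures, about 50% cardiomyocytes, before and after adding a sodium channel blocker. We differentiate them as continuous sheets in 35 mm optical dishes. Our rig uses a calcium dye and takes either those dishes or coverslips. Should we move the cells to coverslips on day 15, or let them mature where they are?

Best answer: A long stay in one vessel before a test is worth questioning, since organisms can bring the effects of waiting with them. Arabidopsis seedlings held for extra days in assay wells later show weaker daily rhythms, for unknown reasons.

In cultures like yours, the trouble arises when cells older than about 20 days are dissociated and must reconnect. They tend to form patchy sheets, with wave breaks that resemble drug effects. That is why people who need to replate do so on days 12–18 and wait at least 10 days.

But this requires taking the sheet apart, and your rig accepts the dishes it grows in. Your cells never have to rebuild anything, so an early move has nothing to prevent. Let them mature where they are, load the dye on day 35, and map before and after the blocker.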